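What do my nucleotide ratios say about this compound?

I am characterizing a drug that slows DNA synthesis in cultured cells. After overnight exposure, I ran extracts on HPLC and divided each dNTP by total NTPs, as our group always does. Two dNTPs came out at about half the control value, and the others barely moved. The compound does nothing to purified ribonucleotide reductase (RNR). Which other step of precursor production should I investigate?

Check your denominator before looking for another target. Some replication stresses raise NTPs per cell two- to threefold. If yours doubled, your two low dNTPs would actually be unchanged, and the other two would have doubled.

That would make sense. A pool changes at the rate of synthesis minus incorporation into DNA minus other losses. With RNR running and incorporation slowed, dNTPs should build up until feedback or breakdown catches up.

Switching to amounts per biomass will not settle it, because dead cells remain in the sample after their nucleotides leak out. Here is what I would do.

1. Set up several doses and times with untreated controls. Include the weakest treatment that slows replication, where death will interfere least.
2. Measure viability, intact cell number and DNA content at every point.
3. Harvest equal cell numbers. For filterable cells, filter and transfer straight into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂.
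4. Quantify the four dNTPs and four NTPs in the same extract.
5. Work out total NTPs per intact cell. If treated and control values agree, use R = (treated dNTP/ΣNTP) ÷ (control dNTP/ΣNTP). If they differ, use dNTPs per intact cell, since higher NTPs depress R and lower NTPs inflate it.
6. Judge the four dNTPs as a set. If most rise, general starvation is unlikely. If several drop substantially, supply is worth investigating. A single modest drop might affect fork speed but does not demonstrate RNR inhibition.
7. Look for a buildup of early S phase cells, which can shift population averages, and include absolute amounts in your report.

Labs do not all see the same response, and the dNTPs that rise depend on the drug and organism. Use your dose series to find out whether accumulation happens in your cells.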